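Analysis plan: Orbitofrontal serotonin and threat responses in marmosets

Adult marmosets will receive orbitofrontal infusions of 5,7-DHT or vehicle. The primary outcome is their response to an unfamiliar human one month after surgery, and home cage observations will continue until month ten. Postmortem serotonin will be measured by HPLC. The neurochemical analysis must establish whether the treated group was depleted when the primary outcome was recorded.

Verification will use separate, identically treated animals and shams collected at one month. Group size will be 16 × (SD/difference)² + 1, rounded up, using the deficit expected then.

Month ten tissue could miss a successful lesion entirely. In rats, an orbitofrontal loss of roughly 80% can disappear by about three months. Marmosets can also recover, but their timing is uncertain, so a pilot will estimate depletion, timing and variance. Final concentrations may be near sham and will describe recovery only. No animal will be excluded for a normal final value.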